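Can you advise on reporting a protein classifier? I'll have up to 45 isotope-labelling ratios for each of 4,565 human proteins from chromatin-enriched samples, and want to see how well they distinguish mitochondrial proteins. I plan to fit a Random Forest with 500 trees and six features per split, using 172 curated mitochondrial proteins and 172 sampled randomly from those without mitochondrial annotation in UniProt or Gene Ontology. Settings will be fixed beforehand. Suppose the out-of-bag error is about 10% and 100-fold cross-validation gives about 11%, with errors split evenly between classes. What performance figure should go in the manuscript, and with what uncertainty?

Each tree in a Random Forest is grown on a bootstrap sample that omits about 37% of the proteins. The out-of-bag error scores each protein using only trees that never saw it, so with settings fixed beforehand it is a fair estimate of performance on comparable new proteins. Cross-validation estimates nearly the same quantity from the same 344 proteins, and 10% versus 11% is a difference of only three or four calls.

Could 172 negatives be too few to represent the rest? Because they are drawn randomly, they sample the unannotated proteins in your dataset without bias. Rare groups may be missed, but they contribute correspondingly little to the overall error. The luck of the draw amounts to a standard error of roughly 2.4 percentage points in specificity, which an ordinary confidence interval covers. Another draw would be unlikely to change your conclusion.

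Report a cross-validated balanced accuracy of about 89%, with an approximate 95% confidence interval of 85–92%, and give the out-of-bag error of 10% alongside it. That interval is binomial, based on 344 proteins. Don't calculate it from the spread across folds, which hold only three or four proteins each. Sensitivity and specificity are each about 89%, with intervals of roughly 83–93%. State that these figures describe curated mitochondrial proteins versus randomly sampled proteins lacking mitochondrial annotation, in equal numbers, and include the confusion matrix.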